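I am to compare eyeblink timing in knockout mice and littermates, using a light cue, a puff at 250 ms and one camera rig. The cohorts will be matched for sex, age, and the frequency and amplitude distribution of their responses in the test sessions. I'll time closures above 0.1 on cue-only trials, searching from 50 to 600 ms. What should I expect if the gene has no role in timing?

Camera lag is the obvious worry, but a shared rig delays both groups equally.

More interesting is that I'm comparing groups on events picked out by a threshold. Whatever changes which events get through can pose as the difference I'm after. Neurons expressing the activity gene Fos give less calcium signal per spike in slices, so identical settings probably undercount their firing.

With eyelids, small random movements clear 0.1 and form more of a weak learner's detections, dragging onset and peak toward midwindow. To fake a group difference, though, that needs one group to respond less often or less strongly. Mine will match on both, so stray movements should weigh about equally.

I therefore expect similar latencies, within sampling error. I'll keep the 0.1 threshold and compare onset and peak as usual.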